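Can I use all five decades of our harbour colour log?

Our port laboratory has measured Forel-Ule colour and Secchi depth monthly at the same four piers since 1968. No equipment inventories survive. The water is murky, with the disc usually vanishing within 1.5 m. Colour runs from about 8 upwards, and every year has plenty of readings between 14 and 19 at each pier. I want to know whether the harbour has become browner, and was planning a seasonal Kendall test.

**Best answer:** Run the seasonal Kendall test on the whole record, as you planned.

Old colour logs from murky water can mislead when early observers had only the Forel half of the scale, which stops at 11. Brown water then gets a low number or a blank, and the later arrival of the Ule half, classes 12-21, looks like environmental change. The sign is a run of years with almost nothing above 11 despite shallow Secchi depths. You have plenty of readings from 14 to 19 in every year at every pier, so the Ule set was plainly in use throughout. The lost inventories give you no reason to discard any period.

Do your ordinary checks for transcription errors, then test each pier with months as seasons. Use a version that handles ties, because colour classes repeat often, and allow for serial correlation. Report tau and its p-value beside a plot of annual median class. Plotting Secchi depth alongside will show whether any colour shift came with a change in transparency.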